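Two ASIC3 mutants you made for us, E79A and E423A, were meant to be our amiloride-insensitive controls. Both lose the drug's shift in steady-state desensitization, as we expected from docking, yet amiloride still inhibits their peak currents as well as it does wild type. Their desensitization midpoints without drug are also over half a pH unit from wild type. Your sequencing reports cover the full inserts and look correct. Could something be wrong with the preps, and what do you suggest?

The preps are very unlikely to be at fault, given correct sequences and functional channels. Amiloride inhibits ASIC peak currents by blocking the pore, whereas E79 and E423 lie in the extracellular palm domain and are needed for the desensitization shift. Your mutants should therefore lose the shift and retain block. Both residues also influence proton gating, so the altered midpoints are unsurprising.

I would keep them as controls for that shift only, after checking that it is really absent. Measure full desensitization curves centered on each mutant's own midpoint, in steps of 0.1 to 0.2 pH units, with a holding pH that allows complete recovery and a near-saturating test pH. Try a higher amiloride concentration too. Even complete loss doesn't prove the docking, because these mutations may disrupt desensitization rather than binding.

For a control with reduced block, the best candidate is the pore glycine in the second transmembrane helix, G445 in rat ASIC3. Check the numbering against your construct, and expect to screen substitutions or coexpress with wild type, since some give little current. Compare amiloride IC50 values with wild type at the same voltage. Expect a smaller shift too, since amiloride in the pore may itself hinder desensitization.

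You can also separate the effects with your existing constructs, as applying amiloride only during conditioning should minimize block of the test response. Compare them all at the same negative voltage, such as −70 mV. Positive voltages weaken block but can also nearly abolish the wild-type shift, probably by driving the charged drug out of the pore.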